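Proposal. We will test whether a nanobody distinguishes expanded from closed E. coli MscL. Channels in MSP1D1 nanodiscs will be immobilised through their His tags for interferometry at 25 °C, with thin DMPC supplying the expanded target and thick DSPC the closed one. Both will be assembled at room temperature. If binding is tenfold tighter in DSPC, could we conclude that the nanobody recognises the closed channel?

Review. The two targets get their identities from thicknesses measured in extended bilayers. A material confined to a few molecular rings need not behave as it does in bulk, so states assigned this way can be wrong even when the binding data are excellent.

Here the scaffold does the confining, and the assignments are likely to be backwards. MscL stays closed in DMPC discs, as it does in DOPC, whereas DSPC shifts it towards flattened, expanded states. The reason is unproven, though the discs may retain too few lipids and so develop tension. You could end up distributing a probe for expansion as a marker of closure.

Use DSPC for the expanded target and DOPC for the closed one. Mix protein, scaffold and lipid near 1:1:80 for 40 minutes at room temperature, far below DSPC's melting point of about 55 °C, and remove detergent overnight at 4 °C. Before measuring binding, spin-label a tolerant site on a moving helix and compare DEER distance distributions with a simulated closed one. Accept the DSPC preparation as your expanded target only if it reproducibly departs further from that model than the control does.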